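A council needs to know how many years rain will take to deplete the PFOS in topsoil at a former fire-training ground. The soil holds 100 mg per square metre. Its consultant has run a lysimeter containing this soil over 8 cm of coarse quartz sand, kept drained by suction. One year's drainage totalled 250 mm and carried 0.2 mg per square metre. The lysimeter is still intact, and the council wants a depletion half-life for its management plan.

**1. What is the usual calculation, and why is it unsafe?**

Dividing collected mass by inventory gives 0.2% annually, implying a half-life near 350 years. This assumes that everything leaving the soil reached the bottle. Drained sand stores PFOS at air-water interfaces, so release could be far faster.

**2. Was there enough drainage to reveal the release?**

Probably not. Breakthrough requires drainage D = L(θ + KA). With thickness L = 8 cm, water content θ ≈ 0.07, interfacial coefficient K ≈ 0.15 cm and interfacial area A ≈ 43 cm⁻¹, D is about 520 mm, or two years' drainage. Ideally it would be below about 25 mm, a tenth of the total. These parameters are uncertain severalfold, so compare PFOS and bromide breakthrough in an identical, unsaturated bed.

**3. How should the half-life be estimated?**

Extract the sand with its pore water, and add that mass to the leachate's. Check the balance against the remaining soil. Divide the combined release by the initial inventory to obtain f. Assuming first-order loss, the half-life is −0.693/ln(1 − f) years.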